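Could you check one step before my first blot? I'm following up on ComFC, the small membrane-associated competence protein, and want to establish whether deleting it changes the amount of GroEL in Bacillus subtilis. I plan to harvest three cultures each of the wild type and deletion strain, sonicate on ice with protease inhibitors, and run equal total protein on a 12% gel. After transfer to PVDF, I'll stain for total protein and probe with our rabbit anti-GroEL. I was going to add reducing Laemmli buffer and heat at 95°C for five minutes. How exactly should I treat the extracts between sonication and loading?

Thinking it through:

The step I might question is heating to 95°C, because very hydrophobic membrane proteins can aggregate and fail to enter the gel. But the protein being detected is GroEL, a soluble, abundant chaperonin whose roughly 57 kDa subunits separate readily in hot SDS. ComFC's membrane association has no bearing on that, and a 12% gel is suitable.

Could handling create a difference between strains, or conceal one? GroEL is heat inducible, but lysates on ice won't mount a stress response. Some could pellet with aggregates or membranes, though most should stay soluble, and a gentle spin keeps that loss small. Bacillus proteases are dealt with by the inhibitors, cold and prompt heating. Uneven sonication mainly changes yield, which equal loading and the total protein stain account for. A saturated band could hide a real change in something this abundant, so a short dilution series on the first blot is worthwhile.

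I'm confident the planned treatment is fine. After sonication, I would spin at about 3,000 g for five minutes at 4°C to remove unbroken cells, transfer the supernatant to a cold tube, and measure protein before adding sample buffer. Then I would bring all six extracts to the same concentration with lysis buffer and mix three volumes of extract with one of 4× reducing Laemmli buffer, giving a final 50 to 100 mM DTT or 2.5 to 5% mercaptoethanol. Heat at 95°C for five minutes as planned, cool to room temperature, spin briefly and load equal amounts, starting at around 2 to 5 µg per lane.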